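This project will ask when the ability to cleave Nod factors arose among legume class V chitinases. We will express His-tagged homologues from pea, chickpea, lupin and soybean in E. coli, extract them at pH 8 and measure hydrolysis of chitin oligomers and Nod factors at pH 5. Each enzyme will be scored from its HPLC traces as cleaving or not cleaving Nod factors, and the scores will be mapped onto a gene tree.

Every homologue will also be assayed at pH 7, and apparent negatives will be retested with a second purification. With MtCHIT5b from Medicago, the planned workflow can miss real Nod factor cleavage while oligomer hydrolysis remains visible. Our homologues could behave similarly, which would put false losses on the tree.

For each retest, one pellet will be shared between the routine purification and one at pH 7.5, whose eluate will immediately receive an equal volume of glycerol, be neutralised and be used fresh. Both preparations will be tested at 0.25 µg/mL against 60 µM Nod factor for 12 hours at 37 °C, in pH 5 acetate and pH 7 phosphate, alongside empty-vector and oligomer controls. Butanol extracts will be separated by C18 HPLC, with products verified by mass spectrometry.

The alternative works for MtCHIT5b, but will replace our routine only where it reveals cleavage otherwise missed. Some Nod factors can resist hydrolysis, so we will code activity as absent only when more enzyme and other Nod factors also yield nothing and an MtNFH1 positive control works.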